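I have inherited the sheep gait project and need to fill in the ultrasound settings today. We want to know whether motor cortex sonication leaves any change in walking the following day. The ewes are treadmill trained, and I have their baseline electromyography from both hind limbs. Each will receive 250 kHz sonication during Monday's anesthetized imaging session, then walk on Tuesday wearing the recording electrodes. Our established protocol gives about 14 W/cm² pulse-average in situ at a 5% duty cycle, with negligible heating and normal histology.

Does recording from awake animals mean I need a lower intensity? That concern arises when sheep are awake as the beam is delivered. They may then shake their heads or move abruptly at settings that were uneventful under anesthesia, and brief individual tests often lead to about a third of the original intensity.

Here, all the ultrasound is delivered under anesthesia on Monday. Nothing is being sonicated on Tuesday, so there is no beam for a walking ewe to react to. I will enter the established 14 W/cm².

I will verify the transducer's calibration, keep the usual beam path and exposure time, and randomize ewes to on-target, off-target or no-ultrasound treatment. Both sonicated groups will receive the same intensity. All groups will get the same anesthetic and recovery interval, since anesthesia itself could affect gait.

On Tuesday, I will use the baseline treadmill speed and electrode positions. I will calculate each limb's percentage change in mean rectified amplitude from baseline, then compare the groups with the ewe as the unit of analysis.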